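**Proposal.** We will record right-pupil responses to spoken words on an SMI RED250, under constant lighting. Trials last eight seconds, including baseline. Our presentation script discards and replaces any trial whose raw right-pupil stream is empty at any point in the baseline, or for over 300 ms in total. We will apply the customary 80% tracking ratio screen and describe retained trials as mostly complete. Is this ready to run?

**Review.** I paused over the ratio, because a score that forgives certain gaps can conceal failures filed among them. SMI forgives blinks, apparently of any length, so a trial rated 98% can be missing over a third of one eye's signal.

For that to happen, though, substantial gaps must survive into the dataset. Your script reads the analysed eye's raw stream and caps the total loss, whatever BeGaze later calls it. Every surviving trial has at least 7.7 seconds of signal and an unbroken baseline. "Mostly complete" will be accurate, so run it as written.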